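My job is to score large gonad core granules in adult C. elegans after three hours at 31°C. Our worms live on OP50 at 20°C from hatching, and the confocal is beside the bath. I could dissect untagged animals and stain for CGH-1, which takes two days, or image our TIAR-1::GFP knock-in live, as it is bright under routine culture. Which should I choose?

Germline silencing is the obvious worry, but this knock-in is bright as we grow it.

Choosing a reporter can also mean inheriting a way of raising it, and an animal's upbringing can shape its response long into a standardised test. Germline reporters are often kept at 24°C, which nearly eliminates large heat-induced core granules even though oocyte granules and heat-shock reporters look normal. Live imaging would then seem to show an unresponsive core.

That requires worms that have actually grown up warm. Ours spend their whole development at 20°C, exactly the condition under which the assay works with either marker, so staining would gain me nothing.

I'll use the knock-in with our ordinary 20°C culture. I'll pick mid-L4s, wait 18–20 hours, put sealed, seeded plates in the bath, and image straight afterwards alongside the usual unheated controls.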